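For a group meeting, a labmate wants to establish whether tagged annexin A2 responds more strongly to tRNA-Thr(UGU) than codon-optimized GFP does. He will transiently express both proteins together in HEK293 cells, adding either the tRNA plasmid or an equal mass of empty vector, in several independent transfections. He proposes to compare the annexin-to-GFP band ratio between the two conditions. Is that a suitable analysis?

Yes, it suits his question. The ratio causes trouble when someone uses it to ask how much a target itself increases. In transiently transfected HEK293 cells, tRNA-Thr(UGU) boosts codon-optimized GFP even though the reporter nearly lacks the matching codon, so the ratio understates the target's gain. That question requires a loading reference such as total protein.

His stated aim is to compare annexin's response with GFP's, which makes no assumption that GFP holds still. The reporter's rise is the very benchmark he wants.

For each independent experiment, he should calculate (annexin/GFP with tRNA) ÷ (annexin/GFP with empty vector). This equals annexin's fold change divided by GFP's fold change. A value reproducibly above one means that annexin rises more strongly. A value near one means that the two respond similarly, and a value below one means that annexin falls behind GFP.

He should title the axis "annexin A2 response relative to GFP" and run the analysis he proposes.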